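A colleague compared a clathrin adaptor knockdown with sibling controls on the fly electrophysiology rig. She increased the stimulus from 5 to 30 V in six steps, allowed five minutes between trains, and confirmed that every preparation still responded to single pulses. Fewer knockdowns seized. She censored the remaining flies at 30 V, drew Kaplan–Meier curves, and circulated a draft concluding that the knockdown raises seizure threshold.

Review: The single-pulse checks show that the preparations worked, but the conclusion also requires that testing left thresholds unchanged. Subthreshold trains appear able to dampen later seizures for longer than five minutes, to a degree that depends on genotype. Her censored knockdowns may thus have begun with normal thresholds.

The essential addition is a ladder that opens above the typical responder's voltage. She should randomly assign untested flies of both genotypes to the original six steps or, if a pilot supports it, to 20, 25 and 30 V. The main figure should show the fraction seizing in all four groups, with Fisher's exact test between genotypes for each ladder.

Her curves are defensible if each genotype seizes equally often on both ladders. If the knockdown's advantage vanishes with the higher opening, she should report schedule-dependent resistance, and use a high-start group delayed by 15 minutes to check for an effect of time mounted. The protective effect is not firmly established and some strains show little of it, so her conclusion may yet survive.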